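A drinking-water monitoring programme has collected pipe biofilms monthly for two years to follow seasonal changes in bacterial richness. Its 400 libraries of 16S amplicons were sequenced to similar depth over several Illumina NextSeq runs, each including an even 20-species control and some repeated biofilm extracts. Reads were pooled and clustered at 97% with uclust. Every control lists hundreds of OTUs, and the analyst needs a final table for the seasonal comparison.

Keep the abundance filter mild, and deal with the surplus by finding its source and changing the pipeline. Tightening the filter until the controls read 20 can strip the biofilms of real, scarce taxa. The controls will not reveal this damage, because all their true members are abundant.

**Clean the input.** Exclude PhiX and other non-16S reads ahead of clustering and chimera detection. Discard OTUs with a table-wide count of one or two.

**Set a provisional floor.** Require a summed count of at least 0.00005 × total reads. Across 400 equally deep libraries, an OTU found in just one needs 400 × 0.005% = 2% of its reads, so even this customary value is harsh here.

**Judge it on the biofilms.** Mask the sampling dates and tabulate surviving OTUs per library, controls included, at several floors above and below. Lower the floor if plausible local blooms disappear.

**Diagnose the controls.** Verify that all 20 species appear. Compare sections of each unexpected sequence with the references. A patchwork of members is a missed chimera, whereas a match to a biofilm library points to contamination.

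**Fix the cause.** If a several-fold excess persists, investigate contamination and rerun all libraries through UPARSE, mothur or a denoiser. Expect spurious sequences to number around a dozen or fewer, where uclust can leave hundreds. Those remaining after UPARSE are often cross-contaminants.

**Allow for leakage.** Use foreign reads in each control to estimate index misassignment and carryover. A table-wide floor cannot remove spillover from dominant OTUs, so treat traces cautiously. Tracking very rare organisms calls for dual indices, alternated between runs.

**Verify the result.** Rarefy to one depth and see whether the seasonal pattern survives each floor, comparing only libraries with the same primers, platform and processing. Whether light filtering is enough remains unsettled, so check agreement among the repeated extracts. Harsher filtering may improve that agreement while sacrificing much of the observed richness.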